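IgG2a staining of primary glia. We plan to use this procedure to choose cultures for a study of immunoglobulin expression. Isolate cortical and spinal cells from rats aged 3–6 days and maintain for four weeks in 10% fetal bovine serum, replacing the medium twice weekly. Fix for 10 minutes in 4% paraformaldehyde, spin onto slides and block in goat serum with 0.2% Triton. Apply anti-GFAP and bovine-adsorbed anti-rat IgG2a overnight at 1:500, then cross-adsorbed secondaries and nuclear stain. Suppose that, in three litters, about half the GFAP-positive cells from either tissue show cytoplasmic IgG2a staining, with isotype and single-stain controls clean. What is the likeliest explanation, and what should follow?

Let's follow what touches these cells. First comes the pup's blood, which contains maternal IgG that astrocytes could capture during isolation. That cargo would have to survive four weeks of lysosomal degradation, cell division and about eight medium changes, with no fresh supply. We would expect far too little to light up half the cells.

Next comes bovine serum, a continuing source of IgG, but fetal levels are low and our antibody is adsorbed against bovine proteins. Fixation can add autofluorescence, Triton exposes sticky interiors, spinning concentrates debris, and goat serum adds more IgG, but general background from these should appear in our controls. Cross-recognition of the anti-GFAP antibody should label essentially every GFAP-positive cell.

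That leaves the primary antibody's own specificity. An isotype control cannot exclude binding to a related cellular protein, which limits how precisely we can name the antigen.

Our likeliest reading is therefore a protein made by these astrocytes that carries an IgG2a-like epitope. We can use the stain to choose cultures, then sequence IgG2a constant-region transcripts from sorted astrocytes and identify the protein by immunoblot and mass spectrometry. Those results will tell us whether it is a true heavy chain, a truncated product or a cross-reacting protein.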